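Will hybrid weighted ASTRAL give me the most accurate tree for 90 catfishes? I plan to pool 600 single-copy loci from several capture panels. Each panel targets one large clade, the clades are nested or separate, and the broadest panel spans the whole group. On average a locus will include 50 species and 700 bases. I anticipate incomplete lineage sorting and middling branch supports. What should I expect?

Best answer: Your gaps have a structure, because whole blocks of relatives drop out together. Two datasets can be equally incomplete and still favour different methods if one loses entries at random and the other in blocks.

You are missing about 44% per locus. Were that random, you would be in the 20–60% band where hybrid weighted ASTRAL beats ASTRAL-III, and far from the 80% at which its lead can reverse and you'd want Asteroid and unweighted ASTER beside ASTRAL-III. But your panels confine loci to clades, and under that pattern both weighted ASTRAL and ASTRAL-III deteriorate. I can't give you an established mechanism. Going by the percentage alone, you could accept avoidable errors as new catfish relationships.

Expect support-weighted ASTRID to be the better choice. It holds its accuracy with clade-restricted loci up to about 46% missing, beyond which it is untested. Keep weak branches, calculate aBayes supports, and convert each value s to (3s − 1)/2. Make sure that imputation is on for any species pairs that never share a locus. It runs roughly a hundred times faster than weighted ASTRAL, so doing both costs little extra. Present the ASTRID tree, and note where ASTRAL disagrees.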